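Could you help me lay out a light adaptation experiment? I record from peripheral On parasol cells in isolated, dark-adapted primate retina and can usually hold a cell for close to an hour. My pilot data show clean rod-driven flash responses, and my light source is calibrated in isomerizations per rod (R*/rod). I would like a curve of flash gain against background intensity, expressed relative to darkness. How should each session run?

Build the session around two rules: measure darkness only at the start, and check stability on a dim background.

In darkness, the circuit suppresses weak responses, so gain depends on flash strength and sits slightly below its maximum. That suppression appears to weaken after light exposure, even with negligible bleaching. Later dark blocks can therefore read high, hiding rundown or making a steady cell look unstable. The size and duration of this effect are poorly quantified, so a few dark minutes may not undo it.

1. Confirm sensitivity while fully dark adapted. Look for about 4–5 spikes to 0.001–0.002 R*/rod.
2. Finish all dark measurements, at several flash strengths, before any background. Prefer fresh tissue, since backgrounds shown to earlier cells count as exposure.
3. Go straight to a reference near 0.05 R*/rod/s, where weak responses are linear, and measure gain. This level is a working choice, so verify that halving the flash halves the response.
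4. Present the test backgrounds, revisiting the reference after each. Use 10 ms flashes once per second. Keep the reference flash fixed, and scale test flashes for similar, unsaturated responses.
5. Subtract each trial's preflash baseline and divide by flash strength. Judge settling by this gain, which steadies within seconds in dim light, although maintained firing can change beyond 200 seconds. After bright backgrounds, wait for reference gain to plateau.
6. Compare reference blocks against their trial-to-trial uncertainty, and drop stretches with persistent shifts.
7. Normalize to the initial dark gain and state its flash strength. Expect values slightly above one near 0.01 R*/rod/s. Report gain relative to the reference too.

Finally, fit G = Gmax/(1 + I/I0) with Gmax free, where I is the background. For excitatory currents, the gain-halving background I0 should be roughly 0.08 R*/rod/s.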